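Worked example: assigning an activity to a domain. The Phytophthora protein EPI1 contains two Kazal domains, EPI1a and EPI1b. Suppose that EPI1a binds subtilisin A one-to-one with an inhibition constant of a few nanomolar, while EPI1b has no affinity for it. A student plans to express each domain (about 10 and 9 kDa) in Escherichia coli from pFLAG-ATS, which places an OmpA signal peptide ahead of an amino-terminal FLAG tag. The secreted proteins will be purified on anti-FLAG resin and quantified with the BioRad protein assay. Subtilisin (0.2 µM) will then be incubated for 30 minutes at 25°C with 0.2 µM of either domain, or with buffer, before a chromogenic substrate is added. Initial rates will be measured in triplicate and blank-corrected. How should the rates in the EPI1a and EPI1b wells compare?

The initial rate reports how much subtilisin remains free. Enzyme and inhibitor are both at 200 nM, far above the inhibition constant, so binding depletes both and the tight-binding calculation is needed. Taking Ki as 4 nM and calling the free enzyme concentration x, we have x²/(200 − x) = 4, which gives about 26 nM. Roughly 13% of the enzyme is therefore free in the EPI1a wells, and 30 minutes should be ample for binding. EPI1b does not bind, so it leaves all the enzyme available.

The BioRad assay measures total protein, which raises the question of whether co-purifying E. coli proteins could change the comparison. Secretion followed by anti-FLAG capture normally gives a preparation dominated by the tagged protein. Even if a fifth of the EPI1a preparation were something else, the true concentration would be 160 nM and about three-quarters of the enzyme would still be inhibited. For a contaminant to produce comparable inhibition in the EPI1b wells, it would have to be a tight subtilisin inhibitor present at nearly the enzyme's own molar concentration. It would then make up much of the preparation, which is implausible after affinity purification. Both domains also come from the same host and resin, so any trace carryover should be similar. Impurities could shift the exact percentage, but would not erase the contrast.

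The EPI1a wells should show a much lower rate, roughly 10–25% of the buffer control, with the exact value depending on the active inhibitor concentration and on competition from the substrate. The EPI1b wells should run at essentially the buffer rate, several times faster. This assigns the subtilisin-inhibiting activity to the EPI1a domain.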